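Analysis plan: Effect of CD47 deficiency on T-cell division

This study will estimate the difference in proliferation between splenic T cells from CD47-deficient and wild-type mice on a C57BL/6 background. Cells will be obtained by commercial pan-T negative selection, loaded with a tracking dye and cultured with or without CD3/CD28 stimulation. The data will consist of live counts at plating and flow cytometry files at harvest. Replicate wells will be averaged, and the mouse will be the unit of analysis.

Preparations depleted through CD49b, CD11b and B220 retain immature NK-lineage cells that lack these markers, and CD47-deficient spleens contribute more of them. Because they also proliferate in stimulated cultures, more strongly in knockouts, an all-cell endpoint would confound T-cell response with composition.

Every sample from both genotypes will therefore be stained for viability, CD3, CD4, CD8 and NK1.1 before dye loading and at harvest. Baseline reporting will give T-cell subsets and CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets, with gates placed on unfractionated spleen. Input will equal the target T-cell number divided by the CD3+ fraction.

The primary endpoints will be the divided fractions of NK1.1-negative CD4+ and CD8+ cells. These gates will not require CD3, which falls with stimulation.

As the size of the bias is unknown, we will also report the ungated value, (1 − f) × T + f × C. Here f is the harvest contaminant fraction, and T and C are the T-cell and contaminant divided fractions. Any genotype effect will require confirmation after identical further purification of both groups.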